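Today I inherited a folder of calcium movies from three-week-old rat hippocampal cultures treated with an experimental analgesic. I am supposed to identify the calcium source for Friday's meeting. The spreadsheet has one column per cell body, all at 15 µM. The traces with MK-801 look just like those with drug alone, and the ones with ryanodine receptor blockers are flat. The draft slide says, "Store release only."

I can't support "only" yet. Both blockers were judged in store-rich somata, so I could be missing substantial NMDA receptor entry, probably dendritic. I'll reanalyse neurites and total cellular area separately, then repeat at 5, 15 and 45 µM. Even if MK-801 still seems inactive, I need ten-minute ⁴⁵Ca uptake with and without it, subtracting the matching drug-free controls. Blocked uptake would implicate NMDA receptors regardless of these traces. Until then, my slide will read, "The somatic rise depends on stores; NMDA receptor involvement elsewhere is unresolved."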